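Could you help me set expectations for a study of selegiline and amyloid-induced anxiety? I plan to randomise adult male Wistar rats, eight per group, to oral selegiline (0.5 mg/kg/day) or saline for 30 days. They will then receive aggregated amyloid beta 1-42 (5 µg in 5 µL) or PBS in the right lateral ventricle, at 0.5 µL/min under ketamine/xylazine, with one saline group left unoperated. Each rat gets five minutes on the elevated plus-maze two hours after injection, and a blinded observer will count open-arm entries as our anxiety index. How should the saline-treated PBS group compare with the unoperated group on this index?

Let's put the anaesthetic and the maze on one timeline. The infusion takes 10 minutes, and if we allow roughly 20 to 30 more for positioning and drilling, we test about two and a half hours after induction. Ketamine/xylazine typically gives roughly an hour of surgical anaesthesia, but sleep can last two hours or more, and sedation and unsteadiness persist for hours beyond that. Our operated rats will therefore be barely recovered, and may also be cold and sore.

Now we look at the index. Open-arm entries equal total entries multiplied by the fraction made into open arms. As a rough illustration, an alert rat making 12 entries with 30% into open arms scores about four. A sedated rat making three entries with the same preference scores about one. We have lost three quarters of the score with no change in anxiety. Could ketamine's stimulant or anxiolytic effects offset that? Probably not, because xylazine suppresses movement, and a rat must walk to score.

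We should expect the saline-treated PBS group to make markedly fewer open-arm entries than the unoperated group, with many near zero. That will look like anxiety but mainly reflect incomplete recovery, and it leaves little room for amyloid to lower the score further. We should test about a week after surgery or, if the two-hour interval matters, inject awake rats through cannulas implanted a week earlier. We should also report percentage open-arm time and entries, using closed-arm entries to check that movement has recovered.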